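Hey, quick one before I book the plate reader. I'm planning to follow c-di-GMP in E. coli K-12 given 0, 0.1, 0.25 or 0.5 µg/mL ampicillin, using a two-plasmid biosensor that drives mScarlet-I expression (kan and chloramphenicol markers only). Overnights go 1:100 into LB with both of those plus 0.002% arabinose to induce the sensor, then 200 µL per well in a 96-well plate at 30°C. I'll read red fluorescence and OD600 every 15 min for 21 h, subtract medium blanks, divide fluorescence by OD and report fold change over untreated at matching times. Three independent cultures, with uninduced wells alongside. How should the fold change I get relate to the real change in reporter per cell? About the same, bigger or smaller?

A cell diluted from the overnight culture resumes growth, takes up arabinose and begins making the sensor. Neither plasmid supplies a beta-lactamase, so the cell experiences the intended ampicillin dose. Against a typical K-12 inhibitory concentration of roughly 2–8 µg/mL, however, 0.1–0.5 µg/mL is mild. Division may be slightly delayed at the top dose, but extensive filamentation or lysis is unlikely. This matters because OD follows biomass more closely than cell number: cells twice as long could contain twice the reporter with unchanged fluorescence/OD. At these doses, any such understatement should be modest.

Over the following hours, the cell accumulates mScarlet-I. A red protein that absorbs at 600 nm can inflate OD in the brightest wells and compress the fold change. However, mScarlet-I absorbs maximally near 569 nm, with only a weak tail at 600 nm. As a rough estimate, even 1 µM reporter across the whole culture, with a tail extinction coefficient of 10,000 per molar per centimetre, would add about 0.006 in a well. That is around one percent of a grown culture's reading, far too little to alter the result.

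As the well becomes crowded, the cell runs short of oxygen and enters stationary phase, and newly made reporter may mature more slowly. Treated and untreated cells should reach this state at nearly the same time if their growth curves are similar, so the delay largely cancels. They are also measured in place, with no harvest or transfer to disturb them.

The measured fold change should therefore be about the same as the real change in reporter per cell, once OD and fluorescence are comfortably above background. The plan can go ahead as written. Strictly, the result is reporter per biomass, and a brief microscope check of the 0.5 µg/mL wells would confirm that the two are effectively equivalent.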